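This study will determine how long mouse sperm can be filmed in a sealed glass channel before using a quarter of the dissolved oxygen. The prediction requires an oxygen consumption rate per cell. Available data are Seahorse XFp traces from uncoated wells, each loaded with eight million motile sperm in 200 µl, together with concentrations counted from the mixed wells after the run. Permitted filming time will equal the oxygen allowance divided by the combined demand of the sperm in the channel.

We will average cycles three to six and calculate demand per sperm as measured rate / (post-run sperm per µl × 2 µl). The instrument senses only its temporary 2 µl chamber, which holds 1% of an even suspension. Using the whole well's count would therefore make the permitted filming time about 100 times too long.

High density alone will not disqualify wells, because mixing replenishes oxygen between readings. We will verify that rebound in the raw traces and check for settling, which would exaggerate demand per sperm.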